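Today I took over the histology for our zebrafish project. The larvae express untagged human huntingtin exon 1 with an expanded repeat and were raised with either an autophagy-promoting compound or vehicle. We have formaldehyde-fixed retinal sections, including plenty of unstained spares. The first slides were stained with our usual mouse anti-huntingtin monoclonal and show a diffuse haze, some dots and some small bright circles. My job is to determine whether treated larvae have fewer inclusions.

Those circles make me unwilling to count from this channel alone. A huntingtin clone can trace just the outside of an inclusion that another labels throughout, and it may overlook some altogether. If the compound changed which epitopes are available, I could mistake that for clearance. The essential addition is a second epitope on the same sections.

1. I will look up where our monoclonal binds. The C-terminus or the mixed stretch between the proline repeats would fit the haze and circles.
2. Assuming it is one of those, I will pair it with a non-mouse antibody against the pure proline repeats. These can label interiors, but they show diffuse protein poorly and miss some inclusions, so I need both channels.
3. I will pilot several repeat clones on spare sections. Even clones sharing an epitope can behave differently with glutamine length and sample type.
4. I will co-stain treated, vehicle and nontransgenic sections together. I will leave out retrieval because it might alter the differences I am looking for.
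5. With treatment hidden, I will mark inclusions visible in either channel, compare profiles through their centers, and record ringed, filled or unlabeled for each antibody.
6. For each larva, my total will be objects in channel A plus objects in channel B minus those in both, divided by the area examined. I will show the separate channel counts too.

Circles filled by the second antibody would point to different epitope availability inside and outside, and against a general barrier to IgG. If they stay hollow with every clone, I cannot distinguish access from masking or epitope loss.

I will not convert brightness into protein amount, since repeat antibodies probably bind clustered epitopes with both arms. Nor can I apply a correction factor to the old slides, because the undercount from one clone has not been quantified. These staining tendencies rest on limited mammalian work, so the pilot must establish what happens in fish.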